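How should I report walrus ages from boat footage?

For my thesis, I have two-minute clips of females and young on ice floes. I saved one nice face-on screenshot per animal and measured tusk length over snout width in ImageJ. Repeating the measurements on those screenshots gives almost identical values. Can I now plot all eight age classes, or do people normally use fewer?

Go back to the clips before plotting eight. Repeating a measurement on one screenshot shows that you click consistently, but it repeats any foreshortening too. A walrus can face you squarely with her tusks tipped toward the lens. At 30 degrees, a true ratio of 0.72 reads as 0.62, which takes her below the 0.65 cutoff and from 6–9 years into 4–5.

Scrub through about 40 seconds before and after each screenshot, including the nicest ones. Watch the tusks lengthen and shorten as she nods, then measure the face-on frame where they are most nearly at right angles to your viewing direction.

Be prepared for something like one fine assignment in three to change, mostly upward. The evidence for that rate is limited, so keep both scores and tabulate your own changes by initial class.

If you cannot redo them, use 0–2, 3–5 and 6+ years, where far fewer assignments change. Say that ages are probably underestimated and that the middle group may still contain a fair number of adults.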